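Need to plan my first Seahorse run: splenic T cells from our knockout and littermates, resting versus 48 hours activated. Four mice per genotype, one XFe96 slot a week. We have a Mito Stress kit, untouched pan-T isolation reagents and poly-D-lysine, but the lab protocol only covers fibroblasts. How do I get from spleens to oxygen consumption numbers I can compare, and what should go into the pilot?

Use the first slot for a wild-type pilot to set cell number and FCCP dose, then run two knockout and littermate pairs per week for two weeks, with both states on each plate.

For the pilot, test 100,000, 200,000 and 300,000 resting cells and 50,000, 100,000 and 200,000 activated cells against 0.5, 1 and 2 µM FCCP, in quadruplicate. Keep final oligomycin at 1.5 µM and rotenone/antimycin A at 0.5 µM. Choose an even monolayer with basal OCR above roughly 20 pmol/min and the lowest FCCP dose giving maximal respiration.

- Two days ahead, isolate T cells and check CD3 purity and CD4, CD8, CD44 and CD62L, since subset differences can mimic a metabolic phenotype. Include NK1.1 (NKp46 and CD122 in BALB/c), because immature NK cells can escape pan-T kits and some knockouts have more of them. If carryover differs, consider sorting CD4 and CD8 cells from both genotypes. Activate at one million per mL on 5 µg/mL coated anti-CD3 with 2 µg/mL soluble anti-CD28.
- Hold the resting cells in 5 ng/mL IL-7, setting aside twice what you need. Fresh cells are a truer baseline, but require separate mice on assay day.
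- The day before, hydrate the cartridge at 37°C without CO2. Coat the plate with 50 µg/mL poly-D-lysine for an hour, rinse with water and dry.
- On the day, wash into XF RPMI, pH 7.4, with 10 mM glucose, 2 mM glutamine and 1 mM pyruvate. Count live cells, aiming for about 90% viability. Restain an aliquot, since NK cells can divide in activated cultures and contribute to OCR.
- Seed 50 µL per well, leaving the corners as medium-only blanks. Spin at 200 g for two minutes without braking, gently top up to 180 µL, and incubate for 45 to 60 minutes at 37°C without CO2.
- Take three readings at baseline and after each injection, then check for detachment under the microscope.

For the comparison, average five or six wells per sample, subtract nonmitochondrial respiration, and report basal, maximal and spare respiration per live cell seeded, with mice as your replicates. If the FCCP response is weak or fades at every dose, switch to Agilent's T Cell Metabolic Profiling kit, whose BAM15 uncoupler gives steadier maxima.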